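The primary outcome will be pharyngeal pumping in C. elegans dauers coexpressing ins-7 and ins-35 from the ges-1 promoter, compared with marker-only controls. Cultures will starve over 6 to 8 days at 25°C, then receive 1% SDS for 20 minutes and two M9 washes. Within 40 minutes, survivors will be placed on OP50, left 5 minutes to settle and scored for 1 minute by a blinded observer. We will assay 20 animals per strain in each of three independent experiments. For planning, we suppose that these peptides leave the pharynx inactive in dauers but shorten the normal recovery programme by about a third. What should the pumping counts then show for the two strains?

Dauers have a plugged mouth and an essentially inactive pharynx, which helps them survive SDS. Selection should therefore deliver non-pumping animals from both strains, while removing any that have already resumed feeding.

The main concern is that OP50 starts recovery, so faster-recovering transgenics might begin pumping during the assay. Commitment to exit takes roughly an hour in favourable conditions, and pumping returns after roughly three hours. Shortening that by a third brings pumping forward to about two hours, whereas scoring ends after six minutes on food. Even if the clock started when SDS treatment removed the culture's pheromone, only about 66 minutes would have passed, nearly all without food. Recovery would have to be accelerated far more than supposed to affect the count.

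Both strains should therefore show zero or nearly zero pumps per minute, with perhaps an occasional isolated twitch and no meaningful difference between them. That result would fit the planning assumption but would not reveal the faster recovery. Detecting that requires following animals on food every 15 to 20 minutes for about four hours, with pumping expected to begin at roughly two hours in transgenics and three in controls.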